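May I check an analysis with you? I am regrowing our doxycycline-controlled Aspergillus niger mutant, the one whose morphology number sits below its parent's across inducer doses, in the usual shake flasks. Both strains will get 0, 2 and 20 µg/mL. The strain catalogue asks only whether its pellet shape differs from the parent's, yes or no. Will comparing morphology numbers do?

Yes, it will. The score causes trouble when you use it to rank doses or follow recovery, because in a mutant like this a drop in solidity can cancel an improvement in aspect ratio. Your catalogue asks only for a difference between strains, and morphology number separates this pair across doses.

Average the score within each replicate flask, then calculate the difference from the parent at each concentration with a confidence interval. When the new cultures confirm the gap, enter yes and cite morphology number.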